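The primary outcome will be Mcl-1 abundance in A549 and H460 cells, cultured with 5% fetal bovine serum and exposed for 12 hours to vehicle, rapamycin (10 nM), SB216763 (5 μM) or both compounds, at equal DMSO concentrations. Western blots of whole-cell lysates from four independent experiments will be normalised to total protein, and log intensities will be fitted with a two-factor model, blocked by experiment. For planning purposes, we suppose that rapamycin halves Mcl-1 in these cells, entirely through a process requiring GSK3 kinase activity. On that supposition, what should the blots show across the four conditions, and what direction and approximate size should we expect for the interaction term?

Mcl-1 turns over within roughly a few hours or less, so its abundance at 12 hours should reflect the new balance of synthesis and degradation. GSK3 phosphorylation promotes that degradation, and SB216763 inhibits both GSK3 isoforms by competing with ATP, with 5 μM being a usual working concentration in serum-containing medium. The inhibitor may therefore raise Mcl-1 on its own. This would not obscure the result, because on a log scale a baseline rise enters the SB216763 main effect, while the interaction compares rapamycin's fold effect with and without the inhibitor.

In each cell line, we expect the rapamycin band to be about half as intense as vehicle, the SB216763 band to equal or exceed vehicle, and the combination to match SB216763 alone. Illustrative values would be 1, 0.5, 1.3 and 1.3. The interaction, calculated as log(combination/SB216763) minus log(rapamycin/vehicle), should be positive, at about +1 in log2 units or +0.69 in natural logs, and somewhat less if inhibition is incomplete. An estimate near that value, with a confidence interval excluding zero, will be read as supporting GSK3 dependence.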